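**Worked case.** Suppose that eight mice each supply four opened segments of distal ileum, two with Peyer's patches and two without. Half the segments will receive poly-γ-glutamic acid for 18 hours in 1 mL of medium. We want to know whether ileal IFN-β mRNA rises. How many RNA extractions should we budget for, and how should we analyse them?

Counting tubes requires deciding what a sample is, and the piece recovered may be less than the piece plated. When handling removes one anatomical region, the remainder gives a skewed account of the organ. A retina that loses its sparsely populated rim during dissection yields too few cells at too high a density, however accurately it is counted.

Here the missing region is the villi, which detach overnight. Budgeting for 32 extractions, one per segment, would measure mostly wall and could show no induction. Extra mice would not restore what was left in the wells.

Budget for 64, because the detectable response to this agonist can lie wholly in the shed villi. Pellet each well's medium and cold PBS rinses, starting with 500 × g for five minutes at 4 °C, and extract pellet and segment separately. Pooling dilutes the effect: a fivefold rise in villi supplying a tenth of baseline target transcripts appears as 1.4-fold. Villi from patch-bearing segments can respond more, so assign one treated and one control segment of each type per mouse. Calculate 2^−ΔΔCq for each fraction and segment type, with the eight mice as replicates.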